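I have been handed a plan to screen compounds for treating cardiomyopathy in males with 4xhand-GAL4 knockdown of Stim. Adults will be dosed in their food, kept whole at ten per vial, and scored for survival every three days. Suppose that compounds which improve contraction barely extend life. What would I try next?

I would question my assumption that one driver means one affected organ. Tissue markers are often shared, so an outcome can belong largely to cells I wasn't considering. Dendritic cells in chilled mouse brown fat carry the macrophage marker F4/80, and probably supply most of the division credited to macrophages.

My overlooked cells would be the wing hearts, which also express hand. A drug could help the heart while flies still died early with torn wings, and I would discard it.

This knockdown damages wings, probably through those pumps, making the apparent cardiac lifespan deficit about 2.5 times too big. I would retest after cutting both wings off every fly on its eclosion day, including genetic and vehicle controls. I would then check promising compounds using tinC-GAL4, which leaves the wings healthy.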